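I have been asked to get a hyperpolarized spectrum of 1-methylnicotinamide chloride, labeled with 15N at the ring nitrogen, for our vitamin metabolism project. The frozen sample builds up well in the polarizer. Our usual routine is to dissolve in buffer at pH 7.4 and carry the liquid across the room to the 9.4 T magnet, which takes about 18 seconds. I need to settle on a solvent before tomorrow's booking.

Does this need an alkaline solvent? Plain ring-15N nicotinamide does, because it loses its polarization at low field in neutral solution, even in D2O, but survives in ordinary water at pH 12–13. Proton exchange at the exposed ring nitrogen is the suspected cause. My compound carries a methyl group on that nitrogen, so a proton cannot bind there, and it survives neutral transfer. I will use our pH 7.4 buffer as usual. Experience with these compounds varies between labs, so I will check the arriving signal on the first shot.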